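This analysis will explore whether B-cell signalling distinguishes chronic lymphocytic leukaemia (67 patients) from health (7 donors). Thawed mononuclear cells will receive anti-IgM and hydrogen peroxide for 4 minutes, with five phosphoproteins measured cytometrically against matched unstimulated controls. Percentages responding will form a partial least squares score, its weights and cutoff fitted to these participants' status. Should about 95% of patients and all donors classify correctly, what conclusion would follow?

Partial least squares is often applied to data with far more variables than samples, where fitting weights and a cutoff can separate almost any labels. Here there are only five variables for 74 people, although just seven are healthy. With no true difference, each marker's group means would differ by roughly 0.4 standard deviations, and optimally combining five would give a separation of roughly 0.9. Placing all donors on one side and 95% of patients on the other requires something nearer 2.5 to 3. Overfitting can therefore flatter the accuracy, but is very unlikely to create the separation.

Percentages responding also depend on comparable cell populations. Patient mononuclear cells are mostly leukaemic B cells, whereas B cells are a minority in donors, so an ungated comparison would largely measure abundance. Routine gating on B cells removes that problem, and matched unstimulated controls account for baseline staining. Peroxide inhibits phosphatases, so the response reflects the balance of kinase and phosphatase activity under this combined stimulus.

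The reasonable conclusion is that stimulated B-cell signalling really does differ between these patients and healthy donors, and that the five-marker score captures the difference. That meets the exploratory aim. The percentages describe fit to these participants and will probably be somewhat lower in new samples. Specificity is especially imprecise, since seven out of seven has a lower 95% confidence limit near 59% even for a preset cutoff. A diagnostic claim would require testing the fixed score on new patients and more donors.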